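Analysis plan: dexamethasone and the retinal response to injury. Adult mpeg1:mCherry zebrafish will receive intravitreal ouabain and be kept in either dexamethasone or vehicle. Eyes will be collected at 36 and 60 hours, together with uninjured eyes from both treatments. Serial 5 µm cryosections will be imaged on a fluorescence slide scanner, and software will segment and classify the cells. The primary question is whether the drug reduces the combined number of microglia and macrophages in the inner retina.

Cell classification. Sections will be stained with DAPI and anti-L-plastin, using a far-red secondary. The software will accept every intact nucleus enclosed by L-plastin-positive cytoplasm and reject engulfed pyknotic nuclei. Detection will not depend on mCherry. Although the reporter marks essentially all leukocytes in healthy retina, many apparent macrophages lack it after an acute lesion. A classifier requiring red signal would pass validation on controls and then undercount injured eyes. Any drug effect on reporter expression could also be mistaken for a change in cell number.

Outcomes. The primary outcome is 100 × count / length in µm along the base of the outer nuclear layer, averaged over four non-adjacent sections per fish. Because the size of the reporter's shortfall is not established, we will also report 1 − (double-positive cells / L-plastin-positive cells) for each group.

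Identity. For every treatment and time, neighbouring sections will receive Mpx staining and H&E. If neutrophils are rare and vacuolated, debris-laden cells dominate, counts will be interpreted as approximating microglia plus macrophages. Otherwise, neutrophil density will be subtracted.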